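Electroporation is meant to load small RNA into vesicles, which can be held on antibody-coated beads for easy washing. The beads collect RNA too, and some survives cleanup. Pulsed and unpulsed samples then look alike, concealing real loading. Coating the beads with carrier RNA beforehand reduces this background.

Microbiologists identify active cells by attaching dye to newly made protein. If the cells are embedded in agarose first, the background brightens, possibly because the gel keeps some dye, and faint cells go uncounted. Labeling before embedding helps.

In each case, a material included only for handling affects the measurement, apparently by holding molecules it was supposed to ignore.

Exercise.

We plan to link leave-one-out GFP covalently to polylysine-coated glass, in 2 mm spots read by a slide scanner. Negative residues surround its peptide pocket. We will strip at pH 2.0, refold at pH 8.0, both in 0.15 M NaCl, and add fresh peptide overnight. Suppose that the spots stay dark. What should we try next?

Solution. The coating corresponds to the beads and the agarose. Polylysine is positive, so it could catch the negative rim of the emptied pocket and shut out peptide. This would reduce signal, and we might discard a sound sensor. Since the sensor is tethered, we cannot postpone its meeting with the support, as we can with dye and agarose. We can weaken the attraction instead.

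On positively charged fibers of the protein Ubx, such blocking appears to occur, and 1.0–1.25 M NaCl during both stripping and refolding restores sensing. There, 0.5 M is insufficient and 1.5 M leaves high background. For polylysine this is only a suspicion. Take fresh slides and test 0.5–1.5 M NaCl in 0.25 M increments at both stages, each with and without fresh peptide. Choose the concentration with the best ratio between the two.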